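A GC-rich bacterium can lose entire gene clusters on paper. Assemblers that begin with short reads inherit gaps in them, possibly from library bias or collapsed repeats, even at great depth. Assembling long reads independently can reveal the missing genes.

The general point is that plentiful data cannot vouch for what a method leaves out.

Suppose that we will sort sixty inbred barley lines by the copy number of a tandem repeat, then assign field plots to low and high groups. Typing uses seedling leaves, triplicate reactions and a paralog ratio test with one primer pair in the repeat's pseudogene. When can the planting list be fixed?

The grouping rests on one route of detection, whose blind spots will recur in every replicate.

| Assembly | Barley typing |
|---|---|
| Short-read starting point | Single primer pair |
| Omitted cluster | Copy with a primer-site variant |
| Deep coverage | Agreeing triplicates |
| Independent long reads | Independent markers |

In human pseudogene tests, such a variant hides a whole copy while leaving a perfect integer. Suspect this in barley, where an inbred line would usually lose the copy from both homologues, and might enter the low group wrongly.

Fix the list only after running about three tests with non-overlapping primer sites and different references on all lines. Investigate consistent shortfalls before averaging. Until then, write “3 detected per haploid genome, 4 not excluded”.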